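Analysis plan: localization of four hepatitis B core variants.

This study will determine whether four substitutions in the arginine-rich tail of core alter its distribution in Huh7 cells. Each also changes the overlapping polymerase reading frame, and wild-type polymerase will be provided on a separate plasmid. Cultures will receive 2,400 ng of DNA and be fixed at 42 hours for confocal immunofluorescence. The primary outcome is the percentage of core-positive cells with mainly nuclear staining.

The primary comparison will use 300 ng polymerase plasmid and 2,100 ng core plasmid throughout. Dosing for maximal complementation could understate nuclear accumulation, because added polymerase favors cytoplasmic core. The polymerase-to-core mass ratio will therefore remain under 1:5, corresponding to less than 2,400/6, or 400 ng.

This boundary has no published dose-response curve behind it. A pilot with a nuclear variant will hold core constant and test 0, 75, 150 and 300 ng polymerase, balanced with empty vector. A downward trend in nuclear staining will trigger a lower dose for all constructs.

Because wild type may be nuclear early or when weakly expressed, its baseline will be measured at several doses and times. Contrasts will be matched for dose, harvest and antibody, with comparable expression verified by immunoblot.

Blinded observers will classify approximately 500 cells per sample as nuclear, mixed or cytoplasmic in three independent experiments. Shifts will be accepted when their direction agrees with and without polymerase, and checked by fractionation. A cytoplasmic designation must hold when polymerase is omitted.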